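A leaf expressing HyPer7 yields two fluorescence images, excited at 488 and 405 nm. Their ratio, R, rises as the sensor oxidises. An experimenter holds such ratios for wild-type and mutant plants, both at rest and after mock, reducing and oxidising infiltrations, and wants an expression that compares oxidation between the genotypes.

Begin by verifying, per genotype, that DTT lowers R relative to mock. To see why, place R between two endpoints: I = 100 × (R − Rmin)/(Rmax − Rmin). In redox-altered tissue, DTT can oxidise HyPer7, probably by provoking peroxide production, adding d to the supposed minimum. Numerator and denominator both lose d, so I falls, turning negative once that minimum passes R. Only affected genotypes shift, which distorts the comparison.

Their Rmin must therefore come from compartment-targeted ascorbate peroxidase alone, validated against enzyme-free tissue. Otherwise, given similar maxima, share explicitly labelled wild-type endpoints.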